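When does a negative result just reflect my definition of a positive? I have been reading about antibiotic screens, which measure the clear strip beside a producer microbe. Occasionally bacteria grow there but are inhibited farther away. Nobody knows why, but measuring only that strip throws out active isolates.

Antibodies against phosphorylated protein motifs offer another case. They bind imperfect matches too, so listing only textbook matches overlooks real sites, and a band can survive mutation of the supposed target. The mechanisms differ, but each rule insists on a feature that some true cases lack.

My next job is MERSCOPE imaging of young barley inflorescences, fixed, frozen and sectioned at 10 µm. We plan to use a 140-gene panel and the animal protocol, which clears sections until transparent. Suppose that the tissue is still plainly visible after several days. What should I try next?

Transparency is my clear strip or perfect motif, and barley could be the true case that lacks it. Wheat inflorescences give good data without clearing fully, probably because cell walls persist. I suspect barley does too, in which case chasing transparency would waste usable slides.

I will therefore pilot visible sections before trying more enzyme. I will compare autofluorescence before and after a 3–8 hour photobleach, hybridize and embed, digest for one day at 47 °C with proteinase K, and hold without enzyme at 37 °C for one to four days. After a run-day background check, and 3 more hours of bleaching if necessary, I will load slides with distinct DAPI nuclei. If transparency is unnecessary in barley too, blank barcodes should be rare and known markers should appear in the right tissues.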